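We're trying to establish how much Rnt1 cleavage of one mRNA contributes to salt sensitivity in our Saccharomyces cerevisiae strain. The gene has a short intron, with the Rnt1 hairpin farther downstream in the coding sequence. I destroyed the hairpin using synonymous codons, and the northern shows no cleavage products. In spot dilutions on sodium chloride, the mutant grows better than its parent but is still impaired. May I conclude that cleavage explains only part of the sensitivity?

That conclusion could shortchange cleavage. Your new codons may supply a splice acceptor, letting spliceosome-mediated decay remove transcripts that Rnt1 now spares.

Check the edit for a gained pyrimidine-adenine-guanine motif. Delete a few hairpin-tip codons in frame, confirming protein function and loss of cutting. Spot both alleles, with and without a 5′ splice site mutation, beside that mutation alone. Suspect new splicing if disabling the site lifts your mutant to the deletion's level but does little itself. Use RT-PCR to choose an allele without new junctions, and measure its growth rate for a magnitude.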